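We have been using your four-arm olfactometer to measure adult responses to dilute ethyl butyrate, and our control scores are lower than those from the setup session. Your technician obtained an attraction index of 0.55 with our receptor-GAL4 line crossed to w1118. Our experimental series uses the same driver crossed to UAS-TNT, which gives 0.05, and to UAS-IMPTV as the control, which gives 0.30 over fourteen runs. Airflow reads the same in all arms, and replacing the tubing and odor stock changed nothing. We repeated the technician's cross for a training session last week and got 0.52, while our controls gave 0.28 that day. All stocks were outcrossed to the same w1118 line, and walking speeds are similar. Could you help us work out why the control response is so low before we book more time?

The low score most likely comes from the IMPTV cross itself. Getting 0.52 and 0.28 on the same day largely clears the olfactometer, and outcrossing and normal walking make general background or motor problems unlikely.

1. IMPTV expression is my first suspect. The inactive toxin can't cleave synaptobrevin, but can still weaken attraction, giving a score between normal and silenced animals. The cause is uncertain and the effect can vary with driver, odor and dose, so check it in your adults. If this is the explanation, only driver > IMPTV will score low among the parental and IMPTV controls. Try rearing all groups cooler to reduce expression, or use Kir2.1 with parental controls.
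2. The insertion, or a linked variant that survived outcrossing, may act without GAL4. IMPTV crossed to w1118 would then score low too, and an independent insertion is the fix.
3. The stock may contain some active TNT, giving a mixture of normal and silenced offspring. Sequence across the inactivating mutation in several individuals, and replace the stock if it's mixed.

I'd book one short block comparing driver-only, IMPTV-only, TNT-only, driver > IMPTV, driver > TNT and driver > GFP flies, with about eight to ten interleaved runs each. A low GFP score would suggest that these neurons are sensitive to protein overexpression generally.

Keep your existing data. The fall from 0.30 to 0.05 still supports a role for these neurons, provided TNT-only flies respond normally. Report the parental controls as normal attraction, probably about 0.5, and IMPTV as intermediate, since the gap between them can't be credited to synaptic block.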